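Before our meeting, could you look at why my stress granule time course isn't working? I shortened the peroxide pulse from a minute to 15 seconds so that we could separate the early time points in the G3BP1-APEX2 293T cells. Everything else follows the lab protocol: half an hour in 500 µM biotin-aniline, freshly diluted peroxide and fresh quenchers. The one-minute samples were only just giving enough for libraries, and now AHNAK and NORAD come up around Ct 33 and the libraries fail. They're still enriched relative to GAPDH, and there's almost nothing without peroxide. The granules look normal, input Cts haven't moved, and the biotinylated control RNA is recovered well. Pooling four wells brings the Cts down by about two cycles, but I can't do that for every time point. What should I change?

The 15 second pulse is most likely making too little labeled RNA, so I'd first raise the biotin-aniline to 5 mM for the same half hour. You cut the reaction time fourfold when yield was already marginal. Preserved enrichment, steady inputs and good control recovery argue against a specificity or capture problem, and two cycles from four wells is just what you'd expect if material is limiting.

At 500 µM the probe limits RNA yield, and 5 mM should recover more with little toxicity or loss of specificity, though the gain needs checking with your construct. Don't substitute biotin-phenol, which picks up off-target RNA at that concentration.

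Since one minute was only just enough, I'd also add some margin:

- Use one larger dish per time point. A 10 cm dish has about six times the area of a six-well well, giving you the benefit of pooling with only one sample to quench.
- Elute the final cleanup in 6 to 10 µL and put nearly all of it into a random-primed, low-input library kit, such as SMARTer Stranded Total RNA Pico. UMIs help identify duplicates, but extra PCR cycles won't restore complexity.
- Add peroxide as a 2X solution in warm medium containing probe and stressor, so it mixes quickly across the dish, and have the quencher already measured out.

Before repeating the course, compare 0.5 and 5 mM probe at 15, 30 and 60 seconds in the larger format at one early stress time, in duplicate, with a no-peroxide control. Check that the granules still look normal at 5 mM. Measure AHNAK, NORAD and GAPDH, then make test libraries. Choose the dose and shortest pulse that keep enrichment and beat your old one-minute Cts, ideally by a cycle or two, and use them throughout.

If that means going back to one minute, you probably lose little real resolution, since granules generally assemble over several minutes or longer. Stagger the stress start in separate wells, space the early points two to three minutes apart, and report each at the midpoint of its labeling window. If you really need sub-minute resolution and those libraries still fail, sequence the one-minute series and follow selected transcripts by qPCR on pooled short-pulse samples, with one time point overlapping the main course.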